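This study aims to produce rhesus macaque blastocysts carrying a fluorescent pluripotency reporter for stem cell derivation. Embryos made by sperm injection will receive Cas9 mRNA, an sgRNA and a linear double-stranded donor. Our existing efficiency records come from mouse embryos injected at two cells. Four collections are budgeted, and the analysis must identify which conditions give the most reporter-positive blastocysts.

The primary analysis will use embryos injected as two-pronuclear zygotes. The mouse timing will not be copied, because cynomolgus knock-in appears to fall sharply at two cells and further at four, despite approaching genome activation. That evidence is slim and its extension to rhesus is an assumption, so later injection remains acceptable if it outperforms concurrent zygotes.

Further gains will be sought by transiently suppressing competing end joining with CasRx mRNA (100 ng/µl) and three POLQ guides (50 ng/µl each). Within each collection, we will compare positive blastocysts per injected embryo against control guides.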